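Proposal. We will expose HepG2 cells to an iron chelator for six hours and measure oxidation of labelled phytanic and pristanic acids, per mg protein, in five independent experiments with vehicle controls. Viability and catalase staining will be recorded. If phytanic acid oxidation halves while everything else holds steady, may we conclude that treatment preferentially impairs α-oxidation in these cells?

Review. Poor α-oxidation beside healthy routine markers can be a property of a cell line itself, because those markers don't test every import route. The immortalized hepatocyte line IHH has this pattern untreated. Lacking PEX7, it cannot import enzymes bearing peroxisomal targeting signal 2, and is short of both α-oxidation and plasmalogens, leaving little activity to inhibit.

That difficulty requires a host with the import defect. You are using HepG2, which imports these enzymes and is an appropriate α-oxidation model. Its variable plasmalogen content is no part of your claim. A fall against vehicle, with pristanic acid oxidation and viability preserved, would support your conclusion. Proceed as written.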